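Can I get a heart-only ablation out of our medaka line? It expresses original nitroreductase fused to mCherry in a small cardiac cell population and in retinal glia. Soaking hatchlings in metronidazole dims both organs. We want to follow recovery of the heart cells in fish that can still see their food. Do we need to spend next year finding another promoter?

Try changing the delivery route first. In larval zebrafish, metronidazole injected into the caudal vein can deplete heart cells without detectably depleting retinal cells carrying the same transgene. The evidence is limited to one zebrafish driver, so medaka need their own pilot.

Inject a range of doses, with matched vehicle controls, and image both organs over the following days. Subtract background and calculate each organ's loss as 1 − treated mean / vehicle mean. Keep the lowest dose that depletes the heart, and reduce it if the retina also dims. Confirm by counting nuclei, and check that the retinal confidence interval excludes any loss you could not tolerate. Because feeding matters, inspect the brain and gut too.

Don't abandon the pilot because the dose looks tiny when averaged over the body. Venous blood reaches the heart before the bolus disperses, which plausibly raises local exposure. Nor does the drug's ability to enter nervous tissue mean that enough will arrive to kill cells. If no dose separates the organs, return to the promoter search.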